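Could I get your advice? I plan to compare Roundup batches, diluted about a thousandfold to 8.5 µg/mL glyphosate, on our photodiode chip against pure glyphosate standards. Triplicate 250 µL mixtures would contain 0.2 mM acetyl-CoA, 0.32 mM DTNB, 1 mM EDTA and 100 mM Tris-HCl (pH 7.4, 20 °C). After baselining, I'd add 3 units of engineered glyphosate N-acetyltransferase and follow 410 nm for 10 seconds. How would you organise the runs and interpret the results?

Your 8.5 µg/mL is about 50 µM glyphosate, so acetyl-CoA and DTNB are both in excess, and each acetylation yields one yellow TNB. Could the formulation's surfactant make pure standards misleading? It would have to inhibit the enzyme or scatter light, but a thousandfold dilution leaves roughly 0.001% or less, too little to expect either. Any constant colour disappears with the baseline, so pure standards are suitable.

Three units could consume much of the substrate within ten seconds, so keep mixing and timing identical and use the same early window for every slope.

I'd run a glyphosate-free blank and standards from about 1 to 12.5 µg/mL, then three independent dilutions of each batch in random order, repeating a middle standard to track drift. Subtract the blank rate, read each sample from the curve and multiply by its dilution factor. Compare batch means and confidence intervals, using acid equivalents when checking against labels. Differences beyond the replicate uncertainty can be read as real differences in glyphosate content.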